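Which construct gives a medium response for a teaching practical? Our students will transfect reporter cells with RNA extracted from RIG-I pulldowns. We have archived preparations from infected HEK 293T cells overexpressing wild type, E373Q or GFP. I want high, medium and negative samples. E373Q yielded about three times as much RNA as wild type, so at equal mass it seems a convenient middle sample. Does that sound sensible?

Make the middle sample by diluting wild-type RNA, because the E373Q sample will probably look like your negative. Expecting one-third activity assumes the mutant retains its viral cargo. Lacking hydrolysis, it seems to get stranded on host RNA and collect very little viral RNA at all.

The precise gap isn't established, so rehearse before class. Run a wild-type dilution series beside E373Q and GFP pulldown RNA, starting near 250 ng per well in 24-well plates. Subtract the GFP signal and choose the wild-type dilution that gives an intermediate response.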